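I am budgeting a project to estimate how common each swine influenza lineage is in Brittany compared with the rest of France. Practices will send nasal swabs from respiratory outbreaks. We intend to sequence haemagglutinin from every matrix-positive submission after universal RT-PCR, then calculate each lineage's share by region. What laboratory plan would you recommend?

Your shares could end up resting on a minority of submissions. Among universal haemagglutinin sets, at least one cannot deliver reliable sequence from most European pig swabs, even when virus is plentiful.

Since you need only lineages, lead with lineage-specific multiplex RT-qPCR, which also types weak samples. Some viruses escape it through primer or probe mismatches, so sequence the remainder with the pan-HA-SIV pool. This reads about two thirds of what the universal set loses, but little beyond matrix Cq 30.

The pool contains a pair apiece for H3 and for avian-derived, human-derived and 2009 pandemic H1. Allow 5 pmol per primer in 25 µL, using one-step SuperScript III/Platinum Taq. Set 48°C for 30 min, 94°C for 2 min, 45 cycles of 94°C for 30 s, 55°C for 30 s and 68°C for 40 s, and lastly 68°C for 2 min.

To confirm that it suits today's French viruses, compare both sequencing protocols on about eight swabs below Cq 28 across your lineages. Report each region's untyped fraction, and budget for the multiplex backed by the pool.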